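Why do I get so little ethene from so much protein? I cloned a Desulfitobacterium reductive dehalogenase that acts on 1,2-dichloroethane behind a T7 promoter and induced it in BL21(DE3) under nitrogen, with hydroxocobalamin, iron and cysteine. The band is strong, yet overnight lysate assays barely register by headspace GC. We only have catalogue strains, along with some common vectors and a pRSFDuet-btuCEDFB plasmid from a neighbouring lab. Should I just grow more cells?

Best answer: First reclone under trc and express in DH5α. A thick band says nothing about cofactor content, and that cloning strain can beat BL21(DE3) substantially on activity, even unaided. Put your neighbour's B12 uptake plasmid in too. Its T7 promoters make it look useless in DH5α, but expect roughly half the cobalt loading and activity without it. Background transcription from its many copies might explain this. The mechanism is unproven and the benefit may vary by enzyme, so compare ethene per amount of cells against an empty-pRSFDuet control and against BL21(DE3) carrying identical plasmids.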